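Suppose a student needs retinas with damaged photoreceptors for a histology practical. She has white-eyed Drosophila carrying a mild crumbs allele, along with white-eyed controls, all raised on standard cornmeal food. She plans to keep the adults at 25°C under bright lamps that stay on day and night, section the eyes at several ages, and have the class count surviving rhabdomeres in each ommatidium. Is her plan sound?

The lighting for a retinal experiment should be chosen to suit the measurement. In this mutant, uninterrupted bright light is a poor choice when the aim is to detect the early increase in size and brightness of Arl8-positive lysosomal clusters. Controls form clusters too under those conditions, and the difference disappears. That comparison calls for 12-hour days, for which 2,100–2,500 lux works, alternating with completely dark nights.

The class, however, will be counting rhabdomeres. Lysosomal clusters in the controls do not enter into that count, and constant bright light is the appropriate way to induce degeneration in the mild crumbs mutant. Adding dark nights would work against the exercise, since five or ten days on the bright cycle leave no obvious rhabdomere loss.

The ordinary precautions are sufficient. She should match the genotypes for age, place their vials at equal brightness, and cut sections at comparable depths. Slides should be coded, and counts averaged within each fly. She should go ahead with continuous illumination as planned.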